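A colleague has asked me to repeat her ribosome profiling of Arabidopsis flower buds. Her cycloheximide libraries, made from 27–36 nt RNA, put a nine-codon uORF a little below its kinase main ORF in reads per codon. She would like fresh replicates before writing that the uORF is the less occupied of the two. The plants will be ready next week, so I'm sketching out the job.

Repeating her size selection would repeat any bias. Cycloheximide still leaves some ribosomes with unfilled A-sites, and their 21–25 nt footprints run below her slice. If these are enriched around starts, stops and leaders, nine codons would suffer more than a whole kinase ORF. Even a slight undercount could reverse her close result. That enrichment is uncertain, since reports conflict and the stop and leader evidence is one lab's. I'll therefore recover 20–38 nt and check whether her ordering survives when I add periodic short reads to both regions' counts.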